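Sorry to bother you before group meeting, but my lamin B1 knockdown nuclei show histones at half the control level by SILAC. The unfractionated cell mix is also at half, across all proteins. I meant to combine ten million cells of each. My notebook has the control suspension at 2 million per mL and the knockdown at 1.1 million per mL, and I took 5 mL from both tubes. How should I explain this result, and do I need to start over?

This looks like a mixing error, and you probably don't need to start over. You combined 10 million control cells with 5.5 million knockdown cells, so the expected ratio is 0.55. That matches the roughly twofold drop across all proteins in the unfractionated mix, and the histones are simply following it.

Divide the nuclear knockdown/control ratios by the median ratio from the unfractionated mix. Your histones should then sit near 1. Check whether your software has already normalized any columns so you don't correct twice, and confirm that lamin B1 is still clearly down afterward. An imbalance this size is well within SILAC's range, though weak knockdown signals will be a little noisier.

At group meeting, you could say: "I mixed equal volumes of suspensions at different concentrations, giving a 0.55 to 1 input. The whole-cell sample confirms that offset, and relative to it there's no evidence of histone loss." A histogram of log2 ratios before and after correction, with histones and lamin B1 marked, would show it nicely.

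Keep this as one replicate. For the next, calculate each volume from its own count (here, 5 mL of control and 9.1 mL of knockdown) and swap the labels. Keep saving that unfractionated sample, because it's what made this easy to sort out.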